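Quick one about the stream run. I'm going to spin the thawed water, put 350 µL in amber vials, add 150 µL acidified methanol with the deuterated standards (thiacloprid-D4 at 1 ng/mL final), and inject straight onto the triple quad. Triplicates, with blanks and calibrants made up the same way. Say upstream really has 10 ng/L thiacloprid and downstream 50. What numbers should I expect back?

I get 7 and 35 ng/L in the vials, since the water makes up 350 of the 500 µL. Calibrants made the same way undergo the same dilution, so it cancels if they are labeled by their concentration in the original water. A 10 µL injection would deliver about 70 and 350 fg, which is workable on a sensitive triple quad, although the lower level may be near its quantification limit.

If the numbers came back wrong with clean blanks and a good curve, where would I look? Contamination comes to mind, particularly as the D4 standard is at 1,000 ng/L and 0.1% unlabeled impurity would add 1 ng/L. But that, like anything in the methanol or vials, would show in the blanks and the calibration intercept. Sporadic contamination would tend to split the triplicates. Only something earlier, such as a dirty sampling bottle, would escape both, and it would have to add several ng/L. With clean bottles kept away from stock solutions, I see no reason to expect that.

The other unseen step is loss during freezing, thawing and spinning, because the internal standard goes in afterward. Thiacloprid is fairly polar and stable in frozen water, though. With a rough sorption coefficient of 10–100 L/kg and 100 mg/L of suspended solids, the pellet would take only 0.1–1%, far short of the 20% or so that would matter. Once added, the D4 should correct for ion suppression.

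So I expect about 10 ng/L upstream and 50 ng/L downstream, preserving the fivefold difference. Roughly 8–12 and 45–55 would be unsurprising, provided the low calibrants show that 10 is quantifiable. If the curve is labeled with final in-vial concentrations, the software will report about 7 and 35, which need dividing by 0.7.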